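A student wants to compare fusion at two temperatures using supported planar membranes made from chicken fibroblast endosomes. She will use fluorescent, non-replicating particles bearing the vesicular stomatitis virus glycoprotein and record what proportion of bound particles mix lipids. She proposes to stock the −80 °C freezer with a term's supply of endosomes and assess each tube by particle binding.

**What could spoil her comparison?**
Freezing could. With HEK293T endosomes and Lassa pseudovirions, it produces malformed membranes and abolishes lipid mixing. She cannot presume chicken endosomes are exempt.

**Would her assessment catch this?**
No. The damaged HEK293T membranes bind particles normally. She needs to examine membrane appearance and measure control fusion every session.

**How should she keep her material?**
Refrigerated HEK293T endosomes remain usable for a fortnight, losing roughly 25% of their activity. She should store hers at 4 °C, track whether they last that long, and isolate repeatedly through the term.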